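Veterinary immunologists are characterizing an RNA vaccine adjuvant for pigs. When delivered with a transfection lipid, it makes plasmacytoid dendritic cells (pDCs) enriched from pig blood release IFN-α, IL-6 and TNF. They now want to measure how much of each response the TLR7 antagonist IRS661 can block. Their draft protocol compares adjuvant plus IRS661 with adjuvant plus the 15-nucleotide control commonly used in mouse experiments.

**1. Test the control oligo against vehicle on every cytokine, including in wells without adjuvant. Why does this matter most?**

A control that stimulates makes an antagonist seem stronger than it is, and the draft protocol cannot detect that. At 1 µM, the common 15-mer can provoke IL-6 and IFN-α from mouse pDCs with no agonist present. It can also add to polyU-driven IL-6 while scarcely affecting agonist-driven IFN-α, so checking that last readout alone gives false reassurance. This knowledge rests on one laboratory's work, and the mechanism is unknown. Whether pig cells react similarly has to be tested directly.

**2. Which control should they order, and how should they set up the assay?**

They should order a scramble of IRS661, fully phosphorothioated and 20 nucleotides long, with the same base composition. The rearrangement must eliminate the inhibitory motif at the 5′ end without creating CpG dinucleotides or stretches of guanines. They should choose a previously tested scramble or screen two.

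Scramble and antagonist go in at equal concentrations, initially 1 µM. Crossing vehicle, scramble and IRS661 with medium, lipid alone and lipid-complexed adjuvant gives nine conditions. They should measure IFN-α, IL-6 and TNF in all nine, using cultures from separate pigs.

**3. How do they accept the control and obtain their answer?**

Without adjuvant, the scramble must leave all three cytokines at baseline. With adjuvant, the scramble-to-vehicle ratio must be close to one, with uncertainty much smaller than the inhibition they hope to detect. A stimulating scramble needs replacing. An inhibiting one would understate the antagonist's effect and needs titrating down. Any dose increase requires fresh validation, because the backbone itself may inhibit at higher concentrations.

Finally, they subtract the unstimulated vehicle value from each response and calculate inhibition as 1 − (IRS661 response / vehicle response). They repeat this with the scramble in the denominator. If the answers differ, the control is shaping their conclusion.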